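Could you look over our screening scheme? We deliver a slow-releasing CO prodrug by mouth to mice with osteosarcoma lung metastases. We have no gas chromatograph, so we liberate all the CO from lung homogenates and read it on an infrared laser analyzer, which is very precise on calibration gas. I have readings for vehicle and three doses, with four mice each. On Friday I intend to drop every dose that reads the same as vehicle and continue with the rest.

Friday's cut could label an effective dose inactive. However precise your analyzer is, it also counts the lung's own large CO pool, whose variation between animals can swamp a small, passing addition.

Keep all tolerated doses and test each against its CO-depleted product for two to four weeks, starting with about six tumor-bearing mice per arm. Follow burden by weekly imaging. Commit now to the lowest tolerated dose giving a worthwhile reduction in growth rate, with a 95% confidence interval excluding zero. Keep the laser readings descriptive unless they prove to track response.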